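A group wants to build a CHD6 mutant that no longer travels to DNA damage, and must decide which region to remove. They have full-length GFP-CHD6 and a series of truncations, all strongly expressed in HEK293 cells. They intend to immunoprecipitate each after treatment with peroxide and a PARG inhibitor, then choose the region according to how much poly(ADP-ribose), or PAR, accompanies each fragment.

Start from what produces the signal. Below saturation, it roughly follows this relation:

Recovered PAR ∝ recovered bait × binding strength × available PAR.

Normalizing to bait reveals binding only if the last term is constant. Yet abundant CHD6 sharply reduces PAR formation, which PARG inhibition cannot restore. Truncations may or may not share that effect, so the ranking could reflect polymer supply and point to the wrong region.

It follows that supply must be measured first. Compare total PAR for every construct against GFP alone, using 5 µM PARG inhibitor with and without 1 mM peroxide for one hour.

If any construct suppresses induction, fix that term experimentally for the whole series. Immobilize biotin-PAR on streptavidin-agarose and mix 5 µL of beads with 2 mg of unstressed extract, containing PARP and PARG inhibitors, for two hours at 4°C. Wash, elute, and compare each GFP signal with its input. Include biotin-only beads, GFP alone and the known binder GFP-CHD4.

Choose a region whose removal abolishes capture, then test the mutant's recruitment by laser micro-irradiation.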